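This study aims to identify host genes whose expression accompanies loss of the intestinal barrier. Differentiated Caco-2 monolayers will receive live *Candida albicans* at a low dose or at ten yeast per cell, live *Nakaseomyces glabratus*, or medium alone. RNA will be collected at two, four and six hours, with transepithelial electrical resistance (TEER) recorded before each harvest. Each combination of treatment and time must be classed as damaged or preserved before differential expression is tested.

Classes will be assigned from junction proteins and tracer passage in matched inserts. TEER will play no part, because every harvest falls within the roughly six hours during which live yeast raise it. It rises even as high-dose *C. albicans* dismantles junctions, so a resistance threshold would put damaged samples in the preserved group and distort the gene list.

Membrane ZO-1 and occludin will be blotted at each harvest, and ZO-1 will be stained at two hours. Further inserts will receive apical Lucifer Yellow (1 mg/mL), with basal fluorescence, F, followed from zero to eight hours (excitation 425 nm, emission 540 nm). Relative flux will be 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), using the medium-only control. Values reliably exceeding 100 will denote increased leakage, and a parallel death assay will flag conditions in which dying cells could contribute.

Leakage becomes clear only near seven hours, so normal flux at harvest will not establish preservation. Samples with ZO-1 gaps or reduced membrane junction proteins will enter the expression model as damaged, whatever their resistance.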